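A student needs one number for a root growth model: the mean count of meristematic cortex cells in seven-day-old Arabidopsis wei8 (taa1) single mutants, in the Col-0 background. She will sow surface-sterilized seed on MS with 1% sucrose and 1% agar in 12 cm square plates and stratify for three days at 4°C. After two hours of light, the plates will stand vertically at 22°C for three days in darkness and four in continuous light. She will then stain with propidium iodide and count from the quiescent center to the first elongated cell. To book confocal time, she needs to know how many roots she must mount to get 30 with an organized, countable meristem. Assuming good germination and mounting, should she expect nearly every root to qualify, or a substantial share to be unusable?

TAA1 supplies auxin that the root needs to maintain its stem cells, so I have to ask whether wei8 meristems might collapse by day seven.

Collapse is best known in plants that also lack the related enzyme TAR2, and the single mutant is usually considered mild. Does mild mean that every root keeps a quiescent center and an orderly cortex file? A line can have a respectable average root length while some of its tips fail, and her booking depends on that frequency. I cannot calculate it from the genotype, and her medium and temperature give no warning.

What settles the expectation is an observed behavior of wei8 that no argument would have supplied. When it grows vertically for three days in darkness and then four in continuous light, its root meristems degenerate even with TAR2 intact. Those are exactly her conditions, so she should expect to lose a substantial share, and a few spare roots will not be a safe allowance.

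The evidence for this is narrow and gives no reliable rate. I would have her grow one trial plate and score 20 roots for an organized tip after propidium iodide staining, taking them in order so that she does not favor the long, straight ones. The number to mount is then 30 divided by the fraction that pass, rounded up generously. Whoever builds the model should also be told that the resulting mean leaves out the degenerated roots.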